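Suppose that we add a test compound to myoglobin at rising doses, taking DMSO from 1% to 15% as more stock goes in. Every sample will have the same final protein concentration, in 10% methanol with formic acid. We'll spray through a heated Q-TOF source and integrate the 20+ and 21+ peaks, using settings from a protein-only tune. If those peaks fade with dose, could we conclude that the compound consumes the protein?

Simple dilution can't explain such a fade, since you hold the protein concentration constant. But a second thing changes along with your dose, and you are watching just part of the signal. When a carrier alters how a total is shared among channels, some channels empty while others fill, and anyone reading only the first set sees a convincing dose response.

Your carrier is DMSO, and your channels lie on the high-charge side of the envelope. They could fade with a completely inert compound, so neither consumption nor general ion suppression would follow.

The reputation of DMSO as a supercharger, based on its enrichment in drying droplets, is a poor guide here. Up to about 3% it changes little, but at roughly 5–15% it can lower the charge of even acid-unfolded myoglobin. Near 15% the drop can be two to three charges, with 17+ becoming the tallest peak. Compaction is the probable reason, though it is inferred, and not every lab sees the same behaviour.

Check by running compound-free controls at each DMSO level and recording whole envelopes. A solvent shift should make lower states grow as yours fade. Flush between runs, and repeat the DMSO-free control to detect carryover. Then bring every dose to one DMSO concentration, choose the strongest adjacent states in that solvent, and judge consumption against the matching control.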